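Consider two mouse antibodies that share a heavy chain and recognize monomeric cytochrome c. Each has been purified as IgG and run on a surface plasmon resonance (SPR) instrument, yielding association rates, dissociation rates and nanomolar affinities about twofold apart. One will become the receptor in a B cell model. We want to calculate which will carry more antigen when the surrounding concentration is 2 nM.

Measure occupancy on B cells expressing each membrane receptor. At concentration C, the occupied fraction f obeys df/dt = kon × C × (1 − f) − koff × f, so equilibrium gives f = C/(C + koff/kon). These constants must be the receptor's own, and limited evidence shows that soluble SPR values can reverse the ranking.

At matched receptor levels, background-subtracted fluorescence is proportional to f. Therefore, titrate labeled antigen and divide by the saturating signal. Excess unlabeled competitor prevents rebinding, leaving exponential decay with half-life 0.693/koff. Choose by measured occupancy at 2 nM, supported by that half-life.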